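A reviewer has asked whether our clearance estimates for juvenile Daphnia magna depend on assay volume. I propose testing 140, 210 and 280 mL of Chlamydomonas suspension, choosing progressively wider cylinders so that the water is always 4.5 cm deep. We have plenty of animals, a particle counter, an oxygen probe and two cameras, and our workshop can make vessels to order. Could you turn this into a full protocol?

Hold the ratio of water depth to diameter constant across volumes, and run the series at two ratios. Your proposed cylinders become relatively flatter as they grow. Daphnia generally swim faster and clear more in flatter water, so you could mistake a shape effect for a volume effect. Filling one cylinder progressively deeper would bias the answer the other way.

1. Measure r = h/D in your original assay, where h is water depth and D is internal diameter. Make this one of your two ratios, so that the results address the reviewer's question.

2. Order vessels using D = (4V/(πr))^(1/3) and h = rD, with V in millilitres and lengths in centimetres. For example, your three volumes need diameters of 7.6, 8.7 and 9.6 cm at r = 0.4, or 6.1, 6.9 and 7.6 cm at r = 0.8.

3. Prepare about six grazed vessels and six without animals for each geometry. Stock 7 animals per 70 mL, giving 14, 21 and 28. Equalise body size, initial algae, temperature and intermittent mixing. Avoid directional light and predator cues, which may override the pattern.

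4. Count the final control and grazed algal densities, Cc and Cg. For N animals feeding over time t, clearance equals V × ln(Cc/Cg)/(Nt).

5. Confirm that oxygen and control densities agree across shapes. Agreement helps exclude other explanations, but shape can still be changing grazing.

6. Set the cameras at right angles and obtain average speed from total distance over total time, rests included. Treat this as supporting evidence only. The link with feeding is correlational and supplies no correction factor.

7. Fit volume, ratio and their interaction. Constant-ratio scaling is a reasoned but untested remedy, and larger vessels will still be deeper. If there is an interaction, report the volume effect separately for each ratio.

Should you later adopt a new vessel for routine work, run it alongside the old one first.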